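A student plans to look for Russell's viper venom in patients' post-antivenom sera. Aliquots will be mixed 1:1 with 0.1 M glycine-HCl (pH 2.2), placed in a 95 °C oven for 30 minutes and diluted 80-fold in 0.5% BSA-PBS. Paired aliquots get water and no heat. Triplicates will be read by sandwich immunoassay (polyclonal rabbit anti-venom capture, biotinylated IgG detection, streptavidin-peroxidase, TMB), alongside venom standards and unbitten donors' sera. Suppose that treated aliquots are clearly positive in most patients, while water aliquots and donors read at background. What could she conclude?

Let's start with why the two aliquots might differ. After treatment, circulating venom is coated with antivenom, which covers the sites that the rabbit antibodies need. The water aliquot therefore reports mainly free venom. Acid separates the complexes, heat denatures the antivenom so that it cannot readily rebind, and the 80-fold dilution brings the sample back to conditions that the assay tolerates.

We should ask whether that treatment also destroys the venom. It could certainly remove some epitopes, particularly on large enzymes. But Russell's viper venom contains plenty of small, disulfide-rich proteins such as phospholipases A2, and polyclonal antibodies recognise many sites. More decisively, destruction would lower the signal, and we have clear positives. Enough antigen evidently survived, so this concern affects only the amounts measured and the meaning of a negative result.

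Could the treatment create a signal instead? Denatured serum proteins would have to hold the detection antibody on a blocked, washed plate after substantial dilution. Donor sera at background argue strongly against that, provided they went through the same treatment. Donors lack antivenom, so donor serum spiked with antivenom alone would be a useful extra check. Still, we have little reason to expect denatured antivenom to bridge two antibodies directed against venom.

She can reasonably conclude that most of these patients' sera contain Russell's viper venom antigen in a masked form, most plausibly bound to antivenom, and that the treatment makes it detectable. This supports confirming envenomation from samples taken after antivenom. The water aliquots show that free venom is below the detection limit at this dilution. The positives do not show that the venom was still active or that antivenom failed, and the few negatives do not exclude envenomation. To report total concentrations, she would need to measure recovery from known venom and antivenom mixtures treated in the same way.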